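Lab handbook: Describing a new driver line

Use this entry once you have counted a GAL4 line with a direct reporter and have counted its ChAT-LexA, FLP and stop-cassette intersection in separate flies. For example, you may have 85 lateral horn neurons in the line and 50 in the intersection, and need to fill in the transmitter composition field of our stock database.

1. Enter each count with its genotype, spread and sample size. Omit percentages and remainders, because intersections can label many cells outside the counted parent, even when their totals are smaller.
2. Count the parent and all three major transmitter intersections under matched conditions, then sum the intersections. An excess beyond counting error signals overlap or outside cells. A match can hide offsetting errors.
3. Detect ChAT by in situ hybridisation in parent flies, and divide double-positive cells by all reporter-positive cells per animal. This ensures that every counted cell belongs to the parent.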